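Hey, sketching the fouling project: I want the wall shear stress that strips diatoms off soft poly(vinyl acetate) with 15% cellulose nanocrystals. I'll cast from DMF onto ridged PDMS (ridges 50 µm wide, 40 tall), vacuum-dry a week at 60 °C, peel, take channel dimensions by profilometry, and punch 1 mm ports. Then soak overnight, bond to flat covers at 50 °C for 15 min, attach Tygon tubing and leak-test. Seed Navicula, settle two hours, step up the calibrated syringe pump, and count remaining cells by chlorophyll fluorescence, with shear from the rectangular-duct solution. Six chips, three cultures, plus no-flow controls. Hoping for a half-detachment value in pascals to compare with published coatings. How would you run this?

Your shear value will only be as good as the channel dimensions during flow. At a fixed flow rate, wall shear scales roughly with the inverse cube of size in a nearly square duct, so a 20% reduction in both dimensions about doubles it. A calibrated pump and the rectangular-duct solution are appropriate, but neither can correct the wrong geometry.

You measure that geometry dry, and this composite changes greatly in water. Water swells it, plasticizes the poly(vinyl acetate) and weakens the hydrogen-bonded nanocrystal network that stiffens it. The glass transition can fall to around room temperature or below. Bonding the soaked material at 50 °C therefore risks sagging, rounding or partly closing channels only 40 µm deep, and pump pressure may later bulge them. A narrowed channel can still pass a leak test, and all six chips could share the same bias.

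Cell size compounds this. Navicula cells are often roughly 10 to 30 µm long and several micrometres thick, so in a 50 by 40 µm duct they obstruct the flow and may clog it. Shear also varies strongly across such a narrow floor, which weakens comparison with coatings tested in wide cells.

Residual DMF worries me less after a week under vacuum and an overnight soak. Two hours is a reasonable settlement time for initial adhesion, and the no-flow controls should cover chlorophyll bleaching and spontaneous loss.

I would make one design change: cast the composite as a flat film fixed to glass, equilibrate it in your medium, and clamp it into a rigid parallel-plate cell, roughly 0.3 mm deep and several millimetres wide. As a precaution, measure the wet gap optically under flow and calculate shear from that. I am confident the dry dimensions risk a substantially wrong half-detachment value, though I cannot predict the size of the error.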